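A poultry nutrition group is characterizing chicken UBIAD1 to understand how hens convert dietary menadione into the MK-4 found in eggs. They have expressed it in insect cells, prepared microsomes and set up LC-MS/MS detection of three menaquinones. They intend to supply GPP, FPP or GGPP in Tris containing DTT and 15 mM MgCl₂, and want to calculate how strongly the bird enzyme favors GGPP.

Begin with what produces a peak. While product accumulates linearly, its amount is P = v × E × t, where E is protein mass, t is time and v is specific activity. For donor d at added magnesium concentration m, write v(d, m) = v(d, 0) × g(d, m). With equal protein and time, it follows that:

MK-4 / MK-3 = [v(GGPP, 0) / v(FPP, 0)] × [g(GGPP, m) / g(FPP, m)].

Using one buffer removes the second bracket only if both reactions respond alike. For human UBIAD1 in microsomes with about 100 nM donor, they respond oppositely. Added magnesium depresses GGPP use, but promotes FPP and GPP use up to 30 mM. The planned supplement could thus conceal a preference for GGPP. The mechanism is unproven, laboratories differ, and the chicken enzyme may behave otherwise, so g must be measured.

1. Prepare 1 mL reactions with 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 100 nM deuterated menadione, 100 nM donor and 5 µg microsomal protein.
2. Most importantly, test every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Include mock-infected and DTT-free controls, which should give little product.
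3. Start with three hours at 37 °C, confirming linearity with shorter incubations. Quench with ethanol, add internal standard, extract with hexane and quantify.
4. Subtract background and divide each rate by that donor's unsupplemented rate to obtain g. Where g is below one, the fractional loss is 1 − g. Add magnesium only where g exceeds one.
5. Scan pH, covering at least 7.0 to 9.0, and repeat the titration if the optimum shifts.
6. Report preference under common conditions and at each donor's optimum, always specifying magnesium.

Opposing curves would argue against general enzyme damage. Because microsomes carry residual metal, claiming metal independence would require chelation and add-back. After purification or a large increase in donor concentration, determine both g and the pH optimum again.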